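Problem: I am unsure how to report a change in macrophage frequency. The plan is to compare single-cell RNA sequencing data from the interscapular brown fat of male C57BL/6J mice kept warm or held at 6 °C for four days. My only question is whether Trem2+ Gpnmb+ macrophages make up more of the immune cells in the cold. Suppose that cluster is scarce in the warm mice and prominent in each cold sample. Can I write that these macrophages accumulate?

The cells here are identified by their own markers, Trem2 and Gpnmb, and the claim concerns only their frequency. That makes the usual reading sound.

Trouble arises in this tissue when more macrophages and more proliferation are joined into a claim that macrophages divide. In young adult male C57BL/6J mice after four days at 6 °C, immune proliferation transcripts lie mostly in dendritic cells. The monocyte-derived ones also express Adgre1, the gene for F4/80, so a dividing cell needs more than that marker before it can be called a macrophage. Your comparison uses neither F4/80 alone nor any measure of division.

Solution: Go ahead with the ordinary abundance analysis. For each sample, divide the number of cells in the Trem2+ Gpnmb+ cluster by the total number of immune cells, then compare those fractions between warm and cold animals. You need no proliferation overlay or extra staining to answer this question. If the difference is as you describe, write that lipid-handling macrophages accumulate as a share of brown fat immune cells during cold exposure.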